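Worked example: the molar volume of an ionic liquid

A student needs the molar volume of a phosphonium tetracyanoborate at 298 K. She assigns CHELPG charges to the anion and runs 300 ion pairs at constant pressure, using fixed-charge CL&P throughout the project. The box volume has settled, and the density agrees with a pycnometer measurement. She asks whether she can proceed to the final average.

She can. CHELPG charges on tetracyanoborate become a concern when Drude polarizability is added, because the anions may then aggregate and diffuse several times too slowly. That case calls for atomic dipole moment corrected Hirshfeld charges, with Lennard-Jones scaling limited to cation–anion pairs.

Her model has no induced dipoles, and its density is sound, so she keeps the conventional charges. She discards the equilibration period and calculates V_m = N_A⟨V⟩/300, where ⟨V⟩ is the mean box volume and N_A is Avogadro's constant. Block averaging supplies the statistical uncertainty.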